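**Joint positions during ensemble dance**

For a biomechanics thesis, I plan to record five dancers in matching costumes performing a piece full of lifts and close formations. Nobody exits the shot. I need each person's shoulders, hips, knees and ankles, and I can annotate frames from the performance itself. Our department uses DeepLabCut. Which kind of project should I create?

Try a single-animal one, because multi-animal mode leaves out joints when look-alikes cluster. Use multi-animal tracks, with swaps corrected, to stamp two colored markers on each dancer. Then train EfficientNet_b0 on the stamped video, defining person-specific parts such as `gold_left_knee`.

With dancers, this is known to recover more correct points on training videos, while unseen footage needs checking. Annotate close formations excluded from training, and divide each project's correct joints by all true joints. Take the single-animal project if it comes out ahead and its misplacements, which can increase, are acceptable.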